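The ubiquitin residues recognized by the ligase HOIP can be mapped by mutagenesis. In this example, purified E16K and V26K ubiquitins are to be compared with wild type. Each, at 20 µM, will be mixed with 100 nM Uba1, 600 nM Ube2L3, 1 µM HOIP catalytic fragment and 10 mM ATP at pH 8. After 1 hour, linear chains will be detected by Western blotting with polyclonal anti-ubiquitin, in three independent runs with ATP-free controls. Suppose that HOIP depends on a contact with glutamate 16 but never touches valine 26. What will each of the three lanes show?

My first instinct is that E16K fails while V26K behaves like wild type. But if this experiment produced a wrong contact map, where would the error have entered? The ATP-free controls show only that chains require ATP. They cannot tell me whether each mutant is still folded ubiquitin.

Glutamate 16 is exposed on the second beta strand, away from the Ile44 patch and C-terminal tail used in activation and transfer. Lysine there should preserve the fold and leave Uba1 and Ube2L3 loading largely intact, so a defect would reasonably reflect the HOIP contact.

Valine 26 is different, because it points from the central helix into the hydrophobic core. Ubiquitin is stable by roughly 6 to 8 kcal/mol, but losing that packing and burying a lysine could cost as much or more. At pH 8, I expect V26K to be substantially unfolded or distorted, even if it purifies as a soluble protein. Uba1 and HOIP both need the folded surface, so the reaction can fail without HOIP ever touching residue 26.

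I therefore expect a strong ladder or smear for wild type, mostly monomer with few or no chains for E16K, and few or no chains for V26K too. The V26K lane would falsely suggest a contact. Before interpreting either mutant, I would check folding by circular dichroism or NMR, and E1 and E2 thioester formation on nonreducing gels. E16K should pass and V26K probably won't, so I would replace it with a substitution at an exposed position.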